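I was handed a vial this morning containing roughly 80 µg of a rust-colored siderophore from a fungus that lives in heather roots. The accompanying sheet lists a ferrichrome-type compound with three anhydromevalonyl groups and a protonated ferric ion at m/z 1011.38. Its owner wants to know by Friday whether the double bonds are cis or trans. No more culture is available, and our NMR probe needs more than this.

My first impulse is to fragment what is in the vial, but both geometries would give me much the same picture. Degradation would eat up the sample. What I need is the iron-free ligand, because that is the form in which the isomers fall apart differently.

I'll commit only a quarter at first, as the removal conditions may not scale down well from milligrams. It gets excess 8-hydroxyquinoline in water at 60 °C for 30 minutes, followed by five rounds of chloroform extraction. My compound stays in the aqueous phase, which I'll desalt on C18.

On positive-mode infusion, a drop of 52.91 Da to 958.47 will tell me that the iron is out. I must select that [M+H]⁺, even if a sodium adduct looks brighter. I'll set the trap to about 35% normalized collision energy and then bracket it to make sure my reading is stable.

For trans, I want a substantial 828.399, more than about half the height of the base peak as a rough guide. That would mean an internal hydroxyornithine (130.074 Da) has gone while the three acyl groups remain. I would also expect plenty of other peaks, including 716.35 for acylhydroxyornithine loss, and smaller ones at 759.39 and 629.31 for serine leaving with acyl or acylhydroxyornithine. For cis, I expect mainly 846.42, 734.37 and 622.32, from repeated acyl losses of 112.052 Da.

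Where could I fool myself? Cis makes a little 828.410 through loss of acyl and water, only 0.011 Da away. I'll book resolving power near 100,000 and work from precursor-to-fragment differences in case calibration drifts. Hydroxyornithine loss might also make me suspect ester linkages, although survival for an hour at pH 12 would argue against them.

My report will say "geometry assigned by MS/MS." The rule is empirical, thinly tested, and untried on mixed cis/trans molecules. If I see a halfway pattern, the answer will have to wait for standards.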